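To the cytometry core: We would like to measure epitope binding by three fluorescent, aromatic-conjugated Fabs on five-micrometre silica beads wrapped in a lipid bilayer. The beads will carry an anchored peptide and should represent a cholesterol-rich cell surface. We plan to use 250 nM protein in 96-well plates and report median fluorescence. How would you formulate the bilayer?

Reply: The cytometer will count everything on a bead, and most of that bead's area is there only to present the target. Surfaces with such supporting jobs can still capture dilute molecules, because many slight attractions act together. In peptide chromatography, for instance, some sample can linger in the system and emerge with the next injection.

Here the bilayer could retain your conjugates by their aromatic groups, exaggerating both targeted binding and off-target risk. On giant vesicles, such Fabs can bind without any epitope, helped by small-headgroup lipids such as cholesterol, although they barely stain antigen-negative cells. The cells' glycocalyx probably makes the difference. For beads this is a suspicion, which peptide-free beads will test.

Start with 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000 by mole, a coat that restores epitope dependence on vesicles. Also make a peptide-free series spanning 0–5 mol% PEG-lipid, and check bilayer coverage, since exposed silica can bind protein too. Run the conjugates beside unmodified Fab, and adopt the lowest level at which even the stickiest matches it. Then compare beads carrying no peptide, the epitope and an alanine mutant. Only those with intact epitope should rise above background.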